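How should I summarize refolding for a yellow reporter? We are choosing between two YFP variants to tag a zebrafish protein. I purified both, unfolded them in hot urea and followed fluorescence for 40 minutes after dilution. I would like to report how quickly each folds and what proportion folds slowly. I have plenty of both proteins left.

Collect longer traces and measure maturation first. Purified preparations can apparently contain immature protein that matures after refolding, without any deliberate reduction. In GFP, this typically contributes 10–20% of recovery at around 0.02 min⁻¹. Counting it as folding shrinks both true fractions, while leaving it out of the fit should drag the slow folding rate down.

1. Heat each protein for 10 minutes at 95 °C in 8 M urea with 1 mM DTT. Dilute 100-fold into aerated buffer at 25 °C, and read undenatured protein alongside to correct for bleaching.

2. Prepare a parallel sample with 5 mM dithionite in the denaturation mixture only. Fit its reoxidation to F = A[1 − exp(−kmat·t)]. Do this for both reporters, because variants span roughly 0.01–0.1 min⁻¹.

3. Record both experiments for about five maturation half-times, or roughly three hours at 0.02 min⁻¹. Initially, read at least every 25 seconds.

4. Fit the unreduced sample to F = A1[1 − exp(−k1·t)] + A2[1 − exp(−k2·t)] + A3[1 − exp(−k3·t)]. Let the slowest rate, k3, float, and drop its term if it is unsupported.

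5. Assign the third phase to maturation if k3 and kmat agree within uncertainty. Otherwise, investigate trapped intermediates or aggregation. If kmat is close to k2, fix k3 at kmat and flag the amplitudes as uncertain.

6. After a match, report fast and slow folding as A1/(A1 + A2) and A2/(A1 + A2), and maturation as A3/(A1 + A2 + A3). Say whether your yield includes A3, which inflates it.

Matching rates are indirect evidence, though more persuasive if your reporters mature at different speeds and both match. You can also test whether oxygen removal suppresses the phase, or look for species 2 or 20 Da heavier by intact mass spectrometry.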